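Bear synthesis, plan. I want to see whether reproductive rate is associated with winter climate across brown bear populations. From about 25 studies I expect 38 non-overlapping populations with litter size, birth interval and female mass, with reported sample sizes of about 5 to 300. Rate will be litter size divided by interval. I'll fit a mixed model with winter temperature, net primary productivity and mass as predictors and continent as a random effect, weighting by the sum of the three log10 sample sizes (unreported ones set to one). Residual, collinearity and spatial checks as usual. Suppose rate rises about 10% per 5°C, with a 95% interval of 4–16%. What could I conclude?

Your rate starts as field counts of cubs and gaps between births. Cubs dying before observation are missed, and short studies miss long intervals. Both carry through into the ratio, but to create your slope they would have to track winter temperature consistently, producing roughly a 45% difference across 20°C. They are more likely to add scatter, and nothing you describe suggests such a pattern.

Those rates then get weighted, so could heavily studied populations dominate? Three samples of 5 give a weight of 2.1, while three of 300 give 7.4. Even at that extreme, one population holds under 9% of the total weight, so domination is unlikely. Unreported sizes contribute zero, so a population missing all three would drop out and should be reported as such.

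Finally, the model removes variation explained by mass and productivity, so any temperature effect acting through them is left out of your coefficient.

With satisfactory diagnostics, you could conclude that populations with milder winters have higher reproductive rates, by about 10% per 5°C (95% interval 4–16%), at comparable female mass and productivity. That is a sound association across populations, although it doesn't establish that warming would raise any one population's rate.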